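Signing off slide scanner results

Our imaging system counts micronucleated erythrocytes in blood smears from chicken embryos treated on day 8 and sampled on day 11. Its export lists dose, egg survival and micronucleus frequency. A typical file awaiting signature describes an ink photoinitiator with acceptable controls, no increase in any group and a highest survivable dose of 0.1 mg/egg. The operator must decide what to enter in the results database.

1. Enter "retest" whenever flat counts accompany strong toxicity under 1 mg/egg. Scanning more cells cannot reveal damage that the dose was too small to cause.
2. Request new range-finding on day 9, exceeding ten times the previous limit where solubility permits, because tolerance can grow roughly two- to tenfold.
3. Order at least three doses reaching that new limit, plus controls, with smears still made on day 11. Specify one application, as repeated applications have no proven detection benefit.
4. Check that increases reproduce, because experience with this schedule is sparse.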